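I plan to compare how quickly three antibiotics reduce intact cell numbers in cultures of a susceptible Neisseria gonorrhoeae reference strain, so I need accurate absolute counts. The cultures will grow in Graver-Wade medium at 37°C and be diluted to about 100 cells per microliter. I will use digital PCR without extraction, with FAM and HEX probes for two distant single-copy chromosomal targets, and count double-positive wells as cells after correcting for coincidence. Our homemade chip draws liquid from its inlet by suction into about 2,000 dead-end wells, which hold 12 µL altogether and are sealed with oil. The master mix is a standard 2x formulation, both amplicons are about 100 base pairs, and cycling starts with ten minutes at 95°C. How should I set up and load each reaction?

We can count a cell only if both targets stay together until they reach a well. Ordinarily we would stir the sample into the master mix and then load, so we should consider what happens to a gonococcus during that wait.

Gonococci autolyse readily, and PCR mixes are typically alkaline and may contain detergent. A cell that bursts early releases several chromosome copies. Broken copies would scatter into single-positive wells, while unbroken ones could count as extra cells. Coincidence correction cannot recover the original number. Working quickly might suffice for healthy cells, but antibiotic-damaged ones could burst much sooner, making a wall-active drug look falsely fast.

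Our chip offers a way around this. Dead-end wells retain what enters them, so we can draw in the cells first and the reagents afterward. Lysis then leaves both targets in the same well. The cost is a risk of uneven filling.

The later steps worry me less. Ten minutes at 95°C should open gonococci, short amplicons should amplify well, and a small sample limits inhibition by medium. DNA already fragmented in culture is handled by the distant targets and our correction. An attached diplococcus will count once however we load it.

With 2 µL of sample, we get 2 × 100 = 200 cells, or 200/2,000 = 0.1 per well. Counting error is about 1/√200, or 7%, and grows as cells disappear.

So let's dilute in Graver-Wade medium and immediately draw in 2 µL of cells alone. Without admitting air, we follow with 10 µL containing 6 µL of 2x mix and 4 µL of primers, probes and water, then seal with oil and cycle. I expect this to preserve counts better than premixing, though I am only moderately sure on a homemade chip. Beforehand, we should load dye as the sample to confirm even distribution, and compare chip counts with microscopy for untreated and treated cells, scoring attached pairs as one.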